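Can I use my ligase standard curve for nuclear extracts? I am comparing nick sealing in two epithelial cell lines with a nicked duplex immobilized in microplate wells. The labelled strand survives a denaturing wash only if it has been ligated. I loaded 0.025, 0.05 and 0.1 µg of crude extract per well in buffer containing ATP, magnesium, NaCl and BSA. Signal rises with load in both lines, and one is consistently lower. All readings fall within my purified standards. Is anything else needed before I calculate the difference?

Go ahead and calculate it from the curve you have. Subtract the no-enzyme background from samples and standards, interpolate each sample to ligase units, and leave out anything near saturation. Divide by the protein loaded, check that units per microgram agree across your three loads, and take the ratio between the lines. Use independently prepared extracts for your error estimate.

There is a circumstance in which purified standards mislead on these plates. When crude extract exceeds roughly 0.5 µg per well, as it often does in glycosylase assays, its DNA-binding proteins seem to cover the small amount of substrate. Apparent activity then drops as you add protein, and the remedy is nonspecific competitor, such as herring sperm DNA.

That boundary is approximate, but your largest load is only 0.1 µg, and your signal climbs with protein as it should. Ligation assays at such loads generally work without competitor, so there is no reason to repeat the plate. Report the lower line as having less nick-sealing activity per microgram of nuclear protein.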